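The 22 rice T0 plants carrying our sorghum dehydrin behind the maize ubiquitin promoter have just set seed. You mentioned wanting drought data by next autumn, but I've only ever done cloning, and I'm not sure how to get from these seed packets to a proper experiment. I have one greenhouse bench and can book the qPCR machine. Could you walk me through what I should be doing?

Use the next generation to find three independent, single-locus, expressing lines, then test their homozygous T2 seed. Allow four to five months for that generation.

1. Dry the T1 seed and keep each parent separate. Break dormancy at 50 °C for three to five days.
2. Run qPCR on T0 leaves, if still green, for expression and copy number. Otherwise use T1 seedlings.
3. Germinate about 40 seeds per line on your selection agent (typically 50 mg/L hygromycin), with wild-type controls. Keep lines segregating 3:1.
4. Compare expression in watered and droughted T1 seedlings (three pools each, drought-stable reference genes), and rank lines by the drought value. Even a constitutively driven transcript can sometimes fall under stress, hiding a benefit.
5. Grow about 12 unselected T1 plants from each of your best four or five lines. Identify homozygotes and nulls by genomic qPCR, and harvest individually. Null siblings control for tissue culture effects.
6. Confirm homozygosity by checking that about 30 T2 seedlings per parent are all resistant.
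7. Meanwhile, practise on wild type to find a drought that kills about half.
8. Test 12 to 15 unselected plants per line and its null, randomised in pots of equal soil weight. At four weeks, withhold water for roughly 10 to 14 days, keeping watered controls. Measure relative water content and expression, then survival and biomass ten days after rewatering. Run it twice.

Weigh pots daily and equalise their moisture, because smaller plants drink less and look falsely tolerant. If time runs short, test genotyped T1 plants against their null siblings.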